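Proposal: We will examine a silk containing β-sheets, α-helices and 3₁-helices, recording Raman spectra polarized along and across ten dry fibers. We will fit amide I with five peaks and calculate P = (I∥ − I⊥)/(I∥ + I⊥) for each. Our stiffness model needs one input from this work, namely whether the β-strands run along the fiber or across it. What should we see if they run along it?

Review: One of your fitted peaks merges two structures with opposite responses, and such a sum can sit near zero however strong its parts are. Axial α- and 3₁-helices both scatter near 1658 cm⁻¹ and can probably cancel there. Nobody should call them random without also examining 1266, 1241 and 1416 cm⁻¹.

For that to mislead you, however, your conclusion would have to rest on the helical peak. Your model asks only about β-strands, which have their own fitted component at 1671 cm⁻¹. Its sign is the same whether or not the helices cancel.

Expect a clearly negative P at 1671 cm⁻¹, because strands lying along the fiber hold their carbonyl bonds across it. The amide I analysis answers your question, so proceed as proposed.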